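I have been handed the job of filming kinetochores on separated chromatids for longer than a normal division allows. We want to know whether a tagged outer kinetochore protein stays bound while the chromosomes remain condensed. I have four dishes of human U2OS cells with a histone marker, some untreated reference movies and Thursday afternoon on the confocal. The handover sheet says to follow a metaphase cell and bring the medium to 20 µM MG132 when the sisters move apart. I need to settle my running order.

The line is U2OS, and that decides when I add the drug. I need proteolysis to stop once securin loss has allowed separation, while there is still cyclin B left. In these cells, 20 µM MG132 acts fast enough to manage that when given at onset.

I would plan differently for Drosophila S2 cells. Their response is so slow that I would have to mark many metaphases, dose them together and keep whichever separated about 30–60 minutes later. Here, that much advance treatment would just hold cells in metaphase, so I will follow the sheet.

I will have warm drug solution ready, watch one cell closely and add it at the first sign of separation. A minute or two early also works, whereas a minute or two late does not. Each attempt will need a fresh dish.

Then I will check that the chromatids stay condensed and apart, with no nuclei reforming. I will note any later spindle reorganisation and compare the kinetochore signal with the untreated movies.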